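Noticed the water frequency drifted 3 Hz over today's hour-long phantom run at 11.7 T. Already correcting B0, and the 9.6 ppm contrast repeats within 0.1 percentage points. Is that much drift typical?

Yes, 3 Hz in an hour is normal. At 11.7 T, water resonates at about 500 MHz, so that is only 0.006 ppm, tiny compared with the width of a CEST peak at 9.6 ppm. You're already correcting B0, and repeatability within 0.1 percentage points shows the measurement is holding up.

Ordinary magnet drift and warming of the gradients or shims can produce that much. So can the phantom itself, since water shifts about 0.01 ppm per °C, or 5 Hz at your field, and a change of just 0.6 °C would account for all of it.

I'd carry on with the same protocol and jot down the start and end frequencies so you know what's usual for your scanner. It would only deserve another look if you began seeing tens of hertz per hour with the same sequence, sudden jumps, or corrected contrast that stopped repeating.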